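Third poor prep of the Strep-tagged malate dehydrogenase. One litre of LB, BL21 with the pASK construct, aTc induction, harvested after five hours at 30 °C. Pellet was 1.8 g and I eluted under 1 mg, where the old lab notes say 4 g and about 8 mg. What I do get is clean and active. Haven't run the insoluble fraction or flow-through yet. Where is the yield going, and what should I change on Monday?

You are probably losing yield twice: you have about half the cells, and roughly a quarter of the protein per gram. Poor growth and expression could explain both, so my first bet is the culture.

Before Monday, run whole cells, cleared lysate, insoluble fraction and flow-through on a gel, loading equal culture equivalents of whatever you kept. The result tells you what to fix:

- A weak band in whole cells means poor expression, usually from a tired starter, plasmid loss or degraded aTc. Use a fresh transformant, carbenicillin at 100 µg/mL if the vector is ampicillin resistant, and new aTc stored in the dark.
- A strong insoluble band means aggregation or incomplete lysis. If your protein dominates that lane, induce overnight at 20 °C. If the lane resembles whole cells, add 1 mg/mL lysozyme and sonicate longer on ice.
- A strong band in the flow-through means poor capture. Use fresh Strep-Tactin and check that the lysate itself is at pH 7.5 to 8. Standard resin should turn red with HABA, and will bind poorly if anyone has eluted it with biotin.

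For Monday, have fresh transformants ready and start an overnight on Sunday. Dilute 1:100 into two 500 mL cultures in baffled flasks of at least 2 L, and grow at 37 °C and 200 to 220 rpm. At OD600 0.5 to 0.6, add 200 ng/mL aTc and give them five hours at 30 °C, unless the gel shows aggregation. Check the old notes for induction OD too, since inducing early can shrink the pellet.

Keep a small uninduced culture alongside. If both grow poorly, look at the medium and shaker. If only the induced one stalls, induce nearer OD 1 next time.

Since your protein is clean and active, keep the buffers, and scale up if you need material urgently. Any flow-through you kept cold is also worth passing over fresh resin.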